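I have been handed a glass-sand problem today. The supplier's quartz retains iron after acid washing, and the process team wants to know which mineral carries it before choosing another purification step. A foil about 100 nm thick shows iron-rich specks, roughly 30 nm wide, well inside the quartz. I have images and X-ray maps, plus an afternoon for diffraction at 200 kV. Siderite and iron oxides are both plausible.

I should use the beam to turn the quartz glassy, then index whatever stays crystalline. Otherwise each speck supplies only about 1% of a 200 nm selected volume. Crossing out host reflections would still leave me with spots scattered by both lattices.

My uncertainty is whether these specks will outlast quartz. Siderite and greenalite do in chert, but that is practical experience from another material, so I will sacrifice one speck to check. If it fades equally fast, I need low-dose nanobeam patterns from specks extending through a foil.

Calibration, texture pictures, any valence data and a baseline pattern come first, since I cannot undo this. Then I will bathe the full selected area at imaging brightness, increasing it gently without forming a focused probe, until a halo around 4 Å replaces the quartz spots.

At the same tilt, I will trust reflections that stay fixed and suspect any newcomers. That matters especially for magnetite, at 2.97 and 2.53 Å, which I could create by decomposing siderite. Finally, I will match spacings, angles and X-ray spectra across several specks.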